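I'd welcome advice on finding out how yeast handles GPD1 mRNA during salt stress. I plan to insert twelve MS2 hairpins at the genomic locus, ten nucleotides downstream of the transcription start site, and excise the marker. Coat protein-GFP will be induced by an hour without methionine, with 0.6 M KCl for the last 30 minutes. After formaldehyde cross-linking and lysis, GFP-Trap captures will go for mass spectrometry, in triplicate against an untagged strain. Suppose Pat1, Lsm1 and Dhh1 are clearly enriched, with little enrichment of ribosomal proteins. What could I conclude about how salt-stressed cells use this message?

Pat1, Lsm1 and Dhh1 with few ribosomal proteins would normally suggest a message that is translationally repressed and headed for decapping or storage. The question is whether salt or your tag put it in that state.

My main concern is the insertion site. The small ribosomal subunit must load beside the cap and scan to the start codon, and yeast is particularly sensitive to structure in the leader. You are placing twelve hairpins ten nucleotides from the cap, then binding coat protein to them. Even one protein-bound hairpin there can repress initiation, so twelve should do so strongly. Poorly translated messages recruit Dhh1 and Pat1–Lsm1–7, which means the construct alone could produce your entire result. Excising the marker leaves this obstacle in place, and salt could still induce the RNA normally while little protein is made. The untagged strain controls for background binding but cannot reveal this artefact.

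Salt itself also inhibits translation transiently and promotes P-bodies, so some association could be real. However, cells need new Gpd1 to make glycerol, and by 30 minutes in 0.6 M KCl I would expect the native message to be substantially translated. Abundant ribosomal proteins in the background can also blunt their apparent enrichment, which further weakens that half of the evidence.

You could conclude that the tagged RNA associates with repression and decay factors, most likely because the tag blocks its translation. You could not conclude that salt-stressed cells store or degrade native GPD1 mRNA. I would move the hairpins into the 3′ UTR, preferably using a version designed to degrade normally, and include an unstressed tagged sample. Before mass spectrometry, check that Gpd1 protein induction and the message's polysome distribution match those of the untagged strain, with coat protein expressed under the same methionine and salt regime.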